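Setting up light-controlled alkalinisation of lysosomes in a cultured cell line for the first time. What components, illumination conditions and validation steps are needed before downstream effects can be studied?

I'd use the chloride pump NpHR3.0, lysosome-targeted and mCherry-tagged, in HEK293T cells, plus a nonconducting mutant as the control. Coexpress lysosomal pHluorin to read pH. Avoid lyso-pHoenix and standard Arch constructs, which acidify the lumen. Despite conducting protons, ChR2 can acidify too unless the V-ATPase is blocked, possibly because cation efflux lets the pump work harder.

Image 24 to 48 hours after transfection, adding 1 to 5 µM all-trans retinal the night before and keeping cells dark. Stimulate at 594 nm, titrating to the lowest effective power. For hours of stimulation, start with 80 ms pulses at 5 Hz and about 2 mW/cm², measured at the sample. Use phenol red-free medium at 37°C.

Validate in this order:

- Confirm overlap with LAMP1 and little surface expression, choosing moderate expressers.
- Check the direction of change, which may differ between cell types. Imaged with dim 488 nm light, pHluorin should brighten over one to three minutes while illuminated opsin-free cells stay flat. Use 100 nM bafilomycin for an hour as the positive control.
- Quantify with a ratiometric dextran in cells without pHluorin, calibrated from pH 4 to 7 with nigericin and monensin. Keep excitation brief.
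- Measure recovery in the dark, and confirm that the shift lasts as long as your downstream assay needs.
- Exclude damage using galectin-3 puncta, and run dark and illuminated mutant controls.

If the shift is small, a low dose of bafilomycin reduces opposition from the V-ATPase, but recheck the direction. NpHR3.0 also changes chloride and voltage, so confirm key findings with ammonium chloride. For hours of uniform alkalinisation, drugs alone are simpler.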